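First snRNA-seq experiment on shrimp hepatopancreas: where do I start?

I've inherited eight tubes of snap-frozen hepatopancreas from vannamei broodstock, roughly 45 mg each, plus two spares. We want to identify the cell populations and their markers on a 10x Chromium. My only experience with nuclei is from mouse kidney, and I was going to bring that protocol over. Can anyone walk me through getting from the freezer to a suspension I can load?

Check your kidney recipe for detergent, because that is the thing to drop. Hepatopancreas nuclei come loose simply from being frozen and then thawed in buffer. Even the usual 0.03% Tween-20 then acts on unprotected nuclei and can degrade them past the point of use. Don't count on RNase or protease inhibitors to save them, and skip any lysis wait too.

Start with a salt stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. To make mincing buffer, add 20 µL of 2% BSA and 1.86 mL of nuclease-free water to 2 mL of it. To make wash, dilute more stock 1:1 with water and include RNase inhibitor at 40 U/mL.

1. Carry the sample on dry ice and tip it directly into a well holding 1 mL of mincing buffer on ice.
2. Give it one minute of fine cutting with spring scissors.
3. Pipette up and down with a P1000 for 30 seconds, then switch to a P200 for 30 more.
4. Strain at 40 µm and again at 20 µm, since leftover debris can clog the chip.
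5. Flush the well and both strainers with 1 mL of mincing buffer, and top up with 3 mL of wash.
6. Pellet at 500 g for five minutes at 4°C.
7. Resuspend in 20 µL of wash per milligram, which is 900 µL for you.

The case against Tween is qualitative, and the times and salts are just workable values, so use a spare first and stain it. You are looking for separate nuclei with clean edges and little debris. Be gentler if they bleb or burst. If they swell, compare half-strength and full-strength salts on the second spare. A poor yield may mean you destroyed nuclei, so only work the tissue harder if you see them stuck in cells or fragments.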